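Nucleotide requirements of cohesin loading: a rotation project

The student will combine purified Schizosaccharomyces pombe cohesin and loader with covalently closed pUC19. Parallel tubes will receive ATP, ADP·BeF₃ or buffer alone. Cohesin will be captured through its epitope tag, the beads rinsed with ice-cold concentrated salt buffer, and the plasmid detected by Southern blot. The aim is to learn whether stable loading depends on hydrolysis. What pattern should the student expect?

Give part of every washed sample 60 minutes at 32°C in high salt before drawing conclusions. After cold rinses alone, expect plasmid in both the ATP and ADP·BeF₃ lanes. After the warm incubation, expect it to remain with ATP and be lost with the analog.

1. Prepare the three reactions together. ATP provides the reference for stable loading, and buffer alone defines background.
2. Capture cohesin and rinse with cold 500 mM NaCl buffer. This clears loosely bound DNA. It leaves the gripping intermediate formed with ADP·BeF₃, in which DNA is encircled but lies outside the main SMC ring. Stopping here would make hydrolysis seem unnecessary.
3. Divide each sample into three and process one part now. This records what the cold rinses retained.
4. Incubate the second part in high salt for the full 60 minutes at 32°C. This removes the intermediate. ATP-loaded cohesin stays, probably because hydrolysis has completed DNA entry into the main ring. The rinse buffer is a sensible initial choice, and both time and temperature should be followed as written before either is varied.
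5. Keep the third part on ice in the same buffer for 60 minutes. If the analog signal declines here as well, time in salt is enough to remove it.
6. Collect the beads and run all nine DNA samples on one blot. This allows a qualitative comparison of stability, though it does not show the DNA's position. Extra lanes with linearized plasmid are unlikely to distinguish the states, as both leave linear DNA in high salt.
7. Follow up other patterns, since each has several readings. Two surviving signals mean a stable blocked product or an insufficient challenge. Two falling signals suggest excessive harshness, material detaching from the beads or unfinished loading with ATP.

If the ATP signal alone survives warming, report that the hydrolysis-blocked reaction did not reach stable loading.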